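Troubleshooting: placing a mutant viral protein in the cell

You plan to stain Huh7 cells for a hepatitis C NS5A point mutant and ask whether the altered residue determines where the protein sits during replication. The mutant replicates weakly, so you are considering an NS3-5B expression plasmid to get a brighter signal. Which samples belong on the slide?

The essential sample is an unrelated mutant that is just as impaired as yours, imaged in replicating cells. Wild type alone cannot separate an effect of your residue from an effect of weak replication. Nor can the plasmid settle the matter, because some NS5A mutants cluster when expressed from plasmids but not in replicons.

1. Choose preferably two mutants with known RNA replication defects. Take them from another region, since neighbors can share your phenotype.
2. Run them as replicons alongside your mutant and wild type.
3. At the imaging time, confirm that replication and NS5A levels are equally reduced in your mutant and the controls.
4. Code the slides and pick cells at random. Record abundance and position separately, comparing position among cells with similar total viral staining.

Labs and expression systems give differing results, so verify any plasmid pattern, normal or abnormal, in your own replicating cells. If a control shifts too, specificity remains open, and you should try another control and plasmid expression beside wild type. If only your mutant shifts, confirm with the second control and independent repeats, then report the shift as specific to the mutation.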